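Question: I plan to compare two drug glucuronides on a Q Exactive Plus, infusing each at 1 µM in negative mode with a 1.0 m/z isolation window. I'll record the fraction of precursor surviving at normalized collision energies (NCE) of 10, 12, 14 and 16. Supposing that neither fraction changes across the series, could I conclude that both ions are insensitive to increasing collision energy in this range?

Best answer: All four treatments sit near the bottom of an instrument's scale, and you know them only by the numbers you type. Near its limit, a control can accept different values while producing much the same conditions. The sample then looks indifferent to a change that it may never have experienced.

Here the typed number is NCE, and your conclusion concerns the energy that the ions receive. If that hardly rises between 10 and 16, even a delicate glucuronide would give a level line, and you would overstate its stability.

There is a specific reason to suspect this. On the related Q Exactive HF, lipid mediator breakdown curves are often flat below about NCE 18, although settings go down to 10. A floor on the applied energy would explain it, but that is unproven, and your instrument and compounds need their own check.

Take replicate scans of each glucuronide at 10, 18 and 20. If 10 and 18 differ beyond scatter, the low range holds information and deserves more points. If they agree, keep just one point inside that plateau, and if 20 also agrees, search higher for its edge. For an edge near 18, run 10, 18, 20, 22, 24, 27, 32 and 40. Fit each ion without the points below the edge, and compare the compounds only where both are above their plateaus.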